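A hasty reader of a DNA footprinting gel takes every band in the guanine lane for a guanine. Yet the thymine substitute aminoallyl-dU is also cut by the procedure, for unknown reasons. Its extra bands throw off the numbering and can make a protected stretch look exposed.

Likewise, hydrochloric acid used to unmask a phenol on a very electron-rich ring can replace the ring's bromine with chlorine, probably by reversing the bromination. The impurity can pass for product in proton NMR.

The chemistries differ, but each routine treatment turns an unusual substrate into something easily misidentified.

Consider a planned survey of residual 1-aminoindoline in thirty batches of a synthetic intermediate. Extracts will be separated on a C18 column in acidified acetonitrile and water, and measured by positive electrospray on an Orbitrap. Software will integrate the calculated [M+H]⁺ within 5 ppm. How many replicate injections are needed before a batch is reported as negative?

Replication presumes that the analyte reaches the detector in its expected form. When a procedure alters a susceptible molecule, the original reads low and a relative appears, in every replicate alike. Here the spray corresponds to the cleavage reagents or the acid. Contaminated batches could be cleared, while the displaced signal, like the false guanine, is assigned to something else.

The close relative 2-methylindolin-1-amine can appear mainly as [M+H−2H]⁺, at m/z 147.0917, with little at 149.1073. Oxidation in the source is plausible but unproven. For another compound and instrument, this is only a suspicion.

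Before fixing the replicates, therefore, inject fresh standard in full scan at low collision energy. Give equal standing to [M+H]⁺ and the ion 2.01565 Da below it, and choose whichever has the better reproducible signal-to-noise ratio in spiked extract. The lighter ion has the formula of protonated 1-aminoindole, so run both standards and identify by retention time. Then set the replicate number from the chosen ion's scatter near the reporting limit.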